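Read hastily, a gel can show lipid attachment where none has occurred. The protein LC3B moves faster when joined to membrane lipid, but in purified reactions a soluble intermediate can keep pace with it. Spinning down the membranes reveals which is which. In general, species that coincide in one measurement must be distinguished by an unrelated one.

**Exercise**

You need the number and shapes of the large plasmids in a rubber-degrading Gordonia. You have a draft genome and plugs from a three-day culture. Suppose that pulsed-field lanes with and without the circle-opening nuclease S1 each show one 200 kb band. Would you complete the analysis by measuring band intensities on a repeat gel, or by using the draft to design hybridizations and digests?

**Solution**

Everything known so far comes from migration, so fellow travellers would be tallied as one. The visible plasmid stands in for lipid-bound LC3B. Its possible companion is a circle of similar size, which can remain in the well until S1 sends it into the same band. One is thus only the minimum count. Brightening after S1 would be a hint, but intensity also depends on loading and copy number.

Choose the second approach, in which sequence supplies the distinction that centrifugation supplied for LC3B. Hybridize a specific probe for each replicon to both lanes, wells and all. A retained circle lights up the untreated well and the treated band. As certain circles migrate without S1, finish with a single cut distant from any putative ends. One 200 kb fragment indicates a circle, and two smaller fragments a linear plasmid.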